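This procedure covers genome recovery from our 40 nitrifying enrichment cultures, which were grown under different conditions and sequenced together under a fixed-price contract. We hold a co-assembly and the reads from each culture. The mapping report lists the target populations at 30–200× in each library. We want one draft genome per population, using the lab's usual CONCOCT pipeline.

1. Read the depth per library before choosing the binner, because that determines whether log coverage is trustworthy. When a budget is spread down to 1–2× per sample, random counts and pseudocounts deform CONCOCT's profiles, and fewer, deeper libraries or a multinomial model of raw counts can do better. Our lowest target depth is 30×, so the usual pipeline is appropriate.
2. Retain all 40 cultures. At this depth each offers a well-measured contrast, and removing some would only lose information.
3. Calculate coverage separately for every library, on contigs longer than about 1 kb. A single merged profile would hide the differences that separate populations.
4. Run CONCOCT with the standard settings. The counts are large enough that its pseudocount has almost no effect.
5. Score completeness and contamination with single-copy genes, and compare taxonomy with references where available. Labs have reached differing conclusions about sample number and binning accuracy, so judge our bins directly. Close strains can merge even with ample depth.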